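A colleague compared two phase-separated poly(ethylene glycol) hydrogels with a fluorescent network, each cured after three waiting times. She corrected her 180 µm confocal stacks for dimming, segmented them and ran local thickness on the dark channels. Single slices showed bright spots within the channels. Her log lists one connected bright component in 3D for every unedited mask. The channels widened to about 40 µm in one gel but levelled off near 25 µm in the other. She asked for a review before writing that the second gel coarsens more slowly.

The bright spots within the channels are what catch the eye, because they could be droplets of matrix trapped during coarsening. A distance-based measurement treats such droplets as walls. A central droplet of diameter d in a spherical pore of diameter D cuts the largest inscribed diameter to (D − d)/2, and if this happens in just one formulation, that gel falsely appears to lag.

Her log settles the question. A trapped droplet would be a separate object surrounded by pore space, yet each mask holds only one bright component in 3D. The spots therefore join the network above or below the slice. They are struts seen in cross-section, and they should count as walls. Her routine analysis is the right one, and she can complete it as follows.

1. Keep the depth correction and the segmentation, with the usual overlay on the raw images to confirm that the boundaries sit in the right place.
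2. Take the phase fractions from those masks and leave them unedited. Filling the spots slice by slice would erase real struts and inflate the channel widths.
3. Confirm the pixel size and slice spacing, and use the same 3D local thickness settings for all six conditions.
4. Report the mean for each stack, stating that it is a volume-weighted mean diameter.
5. Give the stack depth alongside the results. At 180 µm, it spans several channel widths, so deeper imaging is unnecessary.
6. Plot diameter against waiting time for both gels, showing the spread between independently prepared samples.

Provided the gap stands clear of that spread, she can report that the second gel coarsens more slowly over the times examined. The difference reflects the spacing of real walls.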